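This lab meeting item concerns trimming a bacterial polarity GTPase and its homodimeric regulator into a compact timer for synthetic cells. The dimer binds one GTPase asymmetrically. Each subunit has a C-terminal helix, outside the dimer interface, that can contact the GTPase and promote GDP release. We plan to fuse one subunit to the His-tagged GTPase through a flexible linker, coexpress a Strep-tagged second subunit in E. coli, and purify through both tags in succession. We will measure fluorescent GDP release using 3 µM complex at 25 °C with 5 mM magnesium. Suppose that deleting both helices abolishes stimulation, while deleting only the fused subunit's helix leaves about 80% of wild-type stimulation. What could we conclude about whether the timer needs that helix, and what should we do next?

It's tempting to say that the fused subunit's helix is dispensable and its partner's does the work. The double deletion supports a need for at least one helix, and since the helices lie outside the interface, failed dimerisation is an unlikely explanation. Magnesium at 5 mM should also keep spontaneous GDP release low.

But have we fixed which subunit does what? A flexible linker may let the GTPase bind the dimer in either orientation and use whichever helix survives.

More seriously, the two tags establish composition during purification, not during the assay. If subunits exchange, our single-deletion complex could regenerate Strep-tagged dimers with both helices. Random reassortment would give a 1:2:1 mixture, including 3 µM × 1/4 = 0.75 µM wild-type dimer. That could act catalytically on GTPases fused to helix-free dimers and supply much of the 80%. Tethering might hinder its access, but we haven't measured that or the exchange rate. The double deletion cannot exclude this, because it has no intact subunits to reassemble.

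So we could conclude only that the preparation stays active without a helix on the fused subunit. We couldn't yet say that a one-helix timer works.

Next, we should join both regulator subunits and the GTPase in one polypeptide, then compare the intact version, each single deletion and the double deletion. This removes the free subunit that could rebuild wild-type dimers. We should confirm that the intact chain retains normal stimulation, since a linker could restrain a C-terminal helix, and check by size exclusion with light scattering that the constructs remain monomeric near 3 µM.

Given the asymmetric binding, I expect one helix to suffice, but with only moderate confidence, and we should keep both in the design until a monomeric one-helix chain proves active.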